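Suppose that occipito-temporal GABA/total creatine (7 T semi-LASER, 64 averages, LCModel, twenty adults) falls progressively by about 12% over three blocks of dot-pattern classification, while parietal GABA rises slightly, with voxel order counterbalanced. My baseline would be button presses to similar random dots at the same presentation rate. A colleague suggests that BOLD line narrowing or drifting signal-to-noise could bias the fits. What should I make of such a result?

I would read it as a real, regionally specific fall in occipito-temporal GABA during training, provided it is statistically reliable across your twenty participants. Your colleague's mechanisms exist, but they are poor explanations for this pattern.

BOLD narrowing at 7 T is roughly half a hertz on lines about 10–15 Hz wide, even when strong visual stimulation is compared with rest. Your baseline already includes similar dots, the same presentation rate and button presses, so only a fraction of that narrowing should differ between conditions. LCModel also fits the linewidth, and referencing to creatine cancels some of the remaining bias. I would expect a residual of a few percent at most, well short of 12%. The timing is wrong too, since BOLD responses settle within seconds and would mainly produce a step at task onset, whereas your change builds over three blocks.

Signal-to-noise would have to deteriorate substantially and steadily to bias GABA that far. With 64 averages throughout, modest drift mostly adds scatter. A general decline in scanner performance should also push both voxels in the same direction, yet parietal GABA rises slightly, and counterbalancing removes acquisition order as an explanation.

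Report the region-by-block interaction, along with the usual linewidth and signal-to-noise values for each block, and describe the finding as a progressive reduction of about 12% in occipito-temporal GABA/total creatine during classification training.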